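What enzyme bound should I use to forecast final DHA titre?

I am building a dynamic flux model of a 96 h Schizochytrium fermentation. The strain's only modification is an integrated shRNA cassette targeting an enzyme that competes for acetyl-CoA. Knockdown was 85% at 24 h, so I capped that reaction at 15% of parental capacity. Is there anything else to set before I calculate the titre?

Best answer: Let that cap rise, or you may overpredict DHA. Hairpin repression wears off in Schizochytrium even under a constant promoter, perhaps because there is no RNA-dependent RNA polymerase. Adding that enzyme wins back around 20%, which suggests a working loss of 20 points.

Assuming capacity follows mRNA, ramp the cap from 15% at 24 h to 35% at 96 h. The size of the loss is poorly established, so rerun with endpoints of 20% and 50%. If your conclusion changes, measure the transcript late in the run before quoting a titre.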